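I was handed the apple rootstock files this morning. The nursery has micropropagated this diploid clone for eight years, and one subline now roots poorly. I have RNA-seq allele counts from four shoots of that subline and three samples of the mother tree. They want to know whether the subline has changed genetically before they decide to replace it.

My first instinct is to keep whatever all four shoots share. That suits point markers, provided related rootstocks lack them. But these shoots could carry different cell lineages, and one intact shoot would veto a deletion present in most of the stock. Merging reads would put the missing allele back.

So I need four separate comparisons with the mother tree. I'll use sites heterozygous in all three of her samples, with over 10 reads and over five per allele, and plot each shoot's well-covered sites by position. Neighboring genes losing alleles together will be my evidence, and comparisons among her samples will show the noise.

In a diploid, a deletion in a proportion f of cells lowers the affected allele to about (1−f)/(2−f), so I should keep partial shifts too. A run found once stays on my list, since four shoots say little about prevalence.

Then I'll request genomic genotypes at two sites per run from dozens of plants, sampling roots, stems and leaves beside maternal controls. DNA depth must confirm any lost copy, and the link to rooting will remain unproven.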